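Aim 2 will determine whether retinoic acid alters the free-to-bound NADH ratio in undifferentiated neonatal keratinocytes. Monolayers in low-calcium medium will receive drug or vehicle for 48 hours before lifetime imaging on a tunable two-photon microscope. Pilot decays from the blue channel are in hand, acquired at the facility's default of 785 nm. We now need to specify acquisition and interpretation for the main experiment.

We will move excitation to 720–750 nm because keratin interference increases abruptly near 780 nm. Keratin shares NADH's emission band, overlies mitochondria and, at about 1.5 ns, mimics bound NADH without degrading a two-component fit.

A preliminary 725–810 nm series will compare keratinocytes with fibroblasts, and we will fix the wavelength below any keratinocyte-specific lengthening. Immunoblots will test whether retinoic acid changes keratin levels, while keratin 5 silencing against a non-targeting control will probe residual interference. Ratios will be reported as apparent, and shifts accompanying altered keratin will not be attributed to metabolism alone.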